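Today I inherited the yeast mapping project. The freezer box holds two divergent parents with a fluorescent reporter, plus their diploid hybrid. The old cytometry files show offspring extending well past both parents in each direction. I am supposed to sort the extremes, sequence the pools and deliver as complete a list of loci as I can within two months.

Those extreme offspring suggest that each parent carries both brightening and dimming alleles. Wherever these sit together, sorting immediately would show me little, and sorting again would mostly reinforce what was already visible. I need crossovers between them.

I'll sporulate, then run two cycles of random bulk mating and sporulation, with plenty of cells and no selection. Tail sorting comes last, and repeat sorts get only leftover time.

Reports from other labs disagree on the payoff, so I'll freeze first-round spores, map them too, and see whether intercrossing really adds and narrows peaks.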